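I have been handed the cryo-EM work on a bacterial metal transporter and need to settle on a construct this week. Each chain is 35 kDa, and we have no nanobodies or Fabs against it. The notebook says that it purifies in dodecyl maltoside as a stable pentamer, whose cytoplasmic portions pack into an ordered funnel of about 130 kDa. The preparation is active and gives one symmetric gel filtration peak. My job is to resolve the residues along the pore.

I will freeze the unmodified protein and process it conventionally. Fiducials matter when a small protein hides inside its micelle. In that case, a BRIL fusion might flex, and I would consider grafting a relative's nanobody-binding loop and adding the nanobody with NabFab. Here, the ordered 130 kDa funnel already provides ample mass outside the detergent for alignment, so the small chain size is irrelevant. I will screen grids, collect a pilot set, refine without symmetry first and impose fivefold symmetry if the map supports it.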